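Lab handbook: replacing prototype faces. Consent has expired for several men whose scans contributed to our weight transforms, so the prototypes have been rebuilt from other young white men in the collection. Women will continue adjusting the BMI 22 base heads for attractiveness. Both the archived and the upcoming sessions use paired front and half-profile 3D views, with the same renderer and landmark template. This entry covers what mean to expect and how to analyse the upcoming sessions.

An archived optimum becomes misleading when the presentation format changes. Moving from frontal photographs to two-view 3D, for example, can raise the chosen BMI by about one and a half units. Here the views, rendering and landmarking are unchanged, so use the archive as usual.

1. Take the archived mean as the prediction, without correction. Drawing prototypes from different but comparable men should move it only slightly.
2. Scale the rebuilt fat and muscle transforms by their own prototype BMI gaps, so that a slider step keeps its meaning. The shape change is (desired BMI change / prototype BMI gap) × (high prototype − low prototype).
3. Run the normal session. A photograph block is unnecessary because no estimate is crossing between formats.
4. Average settings per rater and compare them with 22 and with the archive, giving confidence intervals so that readers can judge any difference.
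5. Inspect trial distributions as always, because a mean near the midpoint can reflect either preference or indifference.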